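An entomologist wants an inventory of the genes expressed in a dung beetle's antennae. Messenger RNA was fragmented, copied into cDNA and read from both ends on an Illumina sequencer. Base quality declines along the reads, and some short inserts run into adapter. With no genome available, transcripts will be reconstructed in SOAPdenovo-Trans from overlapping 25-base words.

The usual light trim preserves coverage, but also preserves errors. Each miscalled base creates up to 25 false words, adding branches to the assembly graph. Trinity and Trans-ABySS cope well, whereas SOAPdenovo-Trans can recover half as many conserved genes, probably for this reason, although the mechanism is unproven.

Clean input therefore outweighs read count here. Repair errors with Rcorrector, then clip adapters and apply SLIDINGWINDOW:4:15 and MINLEN:30 in Trimmomatic, accepting about a quarter fewer reads. Because word length also shapes the graph, compare k = 21 and multiple k-mers against Trinity using BUSCO; either may rival it.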